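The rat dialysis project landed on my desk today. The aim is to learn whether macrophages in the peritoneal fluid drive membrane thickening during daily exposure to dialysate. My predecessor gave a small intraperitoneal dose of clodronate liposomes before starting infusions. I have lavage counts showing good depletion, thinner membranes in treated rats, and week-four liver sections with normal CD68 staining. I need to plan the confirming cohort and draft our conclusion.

Those livers could have emptied and refilled. In mice, a dose too small to cause obvious neutrophilia still eliminates most Kupffer cells and apparently some omental macrophages. TIM4-negative recruits then rebuild the liver count.

I cannot assume rats match, so I will count macrophages in liver, omentum and lavage against controls at 24 hours, first infusion and week four. After validating TIM4 staining in rats, I will record its frequency among all liver macrophages. My draft will leave the responsible tissue open until I test whether returning cavity macrophages restores thickening.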